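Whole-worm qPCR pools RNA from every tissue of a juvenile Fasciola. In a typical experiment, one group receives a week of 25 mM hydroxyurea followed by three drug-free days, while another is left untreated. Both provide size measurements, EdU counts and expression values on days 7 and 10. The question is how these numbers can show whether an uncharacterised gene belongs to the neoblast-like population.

Start from the source of the signal. For a neoblast-specific gene, normalised expression is roughly proportional to f × q, where f is the neoblasts' share of the worm's RNA and q is the transcript's abundance within that share. Define R as the treated value divided by the age-matched untreated value. Then R = (f treated / f untreated) × (q treated / q untreated).

Washout raises R only if one of these ratios rises. Renewed body growth does not establish that. Under this regimen, size increases while R for continuously labelled EdU nuclei stays around 0.15. Assuming full recovery sets that ratio to 1, roughly a sevenfold error, and predicts a rebound that true neoblast genes need not show.

Since q can also change, do not demand 0.15 of the transcript. Calculate R for nanos and argonaute on both days, and advance candidates that match them and stay low while EdU does.

This prediction is inferred from limited cell-count evidence. Test current proliferation with a final 24-hour EdU pulse, and require rebound only at a dose where labelling recovers.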